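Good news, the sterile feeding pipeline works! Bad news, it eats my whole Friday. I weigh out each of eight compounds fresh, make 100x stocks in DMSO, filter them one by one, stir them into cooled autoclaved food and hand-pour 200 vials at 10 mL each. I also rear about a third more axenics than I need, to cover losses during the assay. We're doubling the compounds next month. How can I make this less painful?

Stop making stocks weekly. Prepare one large batch per compound and freeze single-use aliquots, dark and tightly capped, at -20°C or -80°C. Most keep for months, but check supplier stability data and keep making any easily oxidized ones fresh. Filter each batch once through PTFE or nylon. You can often skip filtering when using sterile DMSO aseptically, though spores can survive, so plate a sample first.

Next, cut the food to 3 to 5 mL per vial, which is plenty for adults flipped every two or three days. That covers twice the vials with no extra food. Hold it in a 55 to 60°C bath, dose one bottle at a time, and dispense with a repeater pipette and a fresh sterile 50 mL tip per compound. A peristaltic pump is worth borrowing for large batches, but changing tubing makes it slower for sixteen small ones. Bag the vials once dry, since shallow food shrinks sooner. For stable compounds, pour two weeks' worth and refrigerate it.

Keep the spare third for now, but log the losses. If they're mostly stuck flies, drying vials overnight may let you trim it. DMSO can also kill germ-free flies at levels conventional ones tolerate. Your 1% may be fine, but before batching stocks, compare axenic survival on 1%, 0.25% and no DMSO over a full assay. If 1% costs flies and 0.25% doesn't, use 400x stocks (0.25%) for every group, checking that they dissolve fully before filtering. Running compounds together against one larger DMSO control group also saves flies.

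Before scaling up, compare the old and new methods using one compound with a known effect.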